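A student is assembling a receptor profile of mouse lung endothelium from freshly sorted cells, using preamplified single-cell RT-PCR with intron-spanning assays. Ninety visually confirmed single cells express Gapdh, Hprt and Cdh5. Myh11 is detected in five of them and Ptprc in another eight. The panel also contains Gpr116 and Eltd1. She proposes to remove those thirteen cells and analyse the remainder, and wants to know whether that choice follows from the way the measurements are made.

Count how many candidates carry the foreign marker before excluding any. Here Myh11 appears in five of ninety, which supports her plan for the following reasons.

Each PCR cycle roughly doubles the product, so expression is proportional to 2^(LoD − Ct), where LoD is the limiting Ct for detection. A chamber's Myh11 signal is the sum of any muscle cell's contribution and any trace accompanying the endothelial cell. Preamplification can make either detectable.

When that trace is detectable in nearly every cell, as can happen in fresh aortic preparations, presence stops distinguishing the lineages. Exclusion then removes the target population, and a cutoff relative to real smooth muscle is needed.

In these lung cells, eighty-five chambers have no Myh11 signal. There is thus no shared detectable background, and presence remains a useful sign of possible contamination. The same argument applies to Ptprc.

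She should remove the thirteen cells as proposed, leaving 90 − 5 − 8 = 77. She can then confirm that these generally express Gpr116 and Eltd1, record the losses and build her receptor profile.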